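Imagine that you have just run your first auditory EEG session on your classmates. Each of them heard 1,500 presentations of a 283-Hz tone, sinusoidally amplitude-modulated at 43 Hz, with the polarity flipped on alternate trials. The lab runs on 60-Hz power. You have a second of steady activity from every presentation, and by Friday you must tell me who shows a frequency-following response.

A quick list based on 283 Hz could leave out a classmate whose brain followed the sound perfectly well. Remember what you played. Modulation creates sidebands, here at 240 and 326 Hz, and some healthy people show a peak at a sideband without a detectable one at the carrier.

So choose your targets before you look. Cross out 240, because it is four times the mains frequency. That leaves 283 and 326, and either one earns a yes.

Average each polarity, subtract, and transform that full second without padding. Divide each target's power by the mean of 20 neighbors that are free of mains harmonics and other responses. You get two chances, so test each at 0.025, which means a ratio above 4.05. Do this for everybody, then repeat it with as many silent epochs and with the earphone tube clamped, to check false positives and leakage.

Will you gain many people? Probably only a few, if any, and the evidence is slim, so retest those you find. When both frequencies fail, check noise and trial count and tell me "not detected." You have not shown a hearing problem.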